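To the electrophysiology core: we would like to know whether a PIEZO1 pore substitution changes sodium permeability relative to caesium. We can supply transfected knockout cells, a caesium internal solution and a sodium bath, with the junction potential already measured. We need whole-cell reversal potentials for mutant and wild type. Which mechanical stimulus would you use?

Junction offsets are the common worry in such comparisons, but you have the value to subtract.

We would normally use a probe, which means holding a soft body indented while the force leaks away. A response can then shrink merely because it is driven less. In PIEZO1 this probably adds deactivation to the decay and can hide a substantial inactivation defect. Labs disagree on the extent, so any claim of normal inactivation should be checked by pressure clamp.

Your cells may well relax in this way. However, that changes how many channels are open, while reversal potential depends on which ions an open pore passes. The current crosses zero at the same voltage either way.

We'll use standard poking, repeating one indentation at voltages from −60 to +60 mV, ten seconds apart. We'll subtract baseline current, interpolate the zero crossing of the peaks, correct for the junction potential and calculate each construct's permeability ratio.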